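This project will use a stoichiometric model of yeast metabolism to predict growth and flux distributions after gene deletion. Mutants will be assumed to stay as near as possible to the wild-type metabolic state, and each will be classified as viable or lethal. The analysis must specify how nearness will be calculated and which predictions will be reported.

**Primary analysis.** Nearness will be measured in metabolite turnover. Summed flux differences give each reaction a weight that depends on its written scale, which can change lethality under linear minimization of metabolic adjustment (MOMA). Reversible reactions will be split into nonnegative components. For stoichiometric matrix S, intracellular turnover will be tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. We will minimize Σₘ|tₘ(v) − tₘ(w)| against reference w, enforcing steady state, bounds and deletions.

**Sensitivity analysis.** Selected reactions on competing routes will have their coefficients multiplied by 0.01, 0.1, 10 or 100, with bounds and reference fluxes divided correspondingly. Several deletions will be solved again under turnover and linear MOMA. Growth and flux ranges at the optimum will be compared in original units. We will also screen for simultaneous opposing fluxes and substitute equally plausible references.

**Reporting.** Scale independence will not be presented as evidence of accuracy. Shifts confined to MOMA will be attributed to notation. Any shift in optimal turnover distance will trigger a review of code and solver tolerances, and turnover predictions will be released once that distance is stable.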